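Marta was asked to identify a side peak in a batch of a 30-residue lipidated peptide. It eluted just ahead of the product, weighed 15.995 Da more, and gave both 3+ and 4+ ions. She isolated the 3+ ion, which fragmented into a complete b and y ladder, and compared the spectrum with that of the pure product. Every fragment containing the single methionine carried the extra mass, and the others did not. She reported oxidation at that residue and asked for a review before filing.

Her choice of precursor is sound. Charge would need a closer look if she were locating a D-residue, which leaves every fragment mass unchanged. That assignment rests on intensity gains in doubly charged y ions, and a lower charge can lose them despite giving a complete ladder. Marta's side peak, however, is heavier by one oxygen atom, so its position is written in the fragment masses. Any precursor with cleavages on both sides of the methionine will serve. She should file the assignment without repeating the run at 4+.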